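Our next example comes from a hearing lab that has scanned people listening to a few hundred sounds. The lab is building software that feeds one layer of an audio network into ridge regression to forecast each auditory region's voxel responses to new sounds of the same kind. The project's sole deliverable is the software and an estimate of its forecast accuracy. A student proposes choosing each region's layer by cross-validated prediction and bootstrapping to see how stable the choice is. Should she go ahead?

Think about when that would be risky. If you say a region corresponds to a particular layer, you are making a claim about representation, and there is no agreed metric for that. Regression can turn down features the brain lacks. Representational similarity analysis leaves the units unweighted, so those features hurt the match. Each can give a highly repeatable answer that differs from the other's, and resampling one will never show it. For such a claim, you would run both and keep what they share.

But look at what this lab is delivering. It wants accurate forecasts from a ridge model, so held-out ridge performance is the very quantity it cares about. If another metric preferred another layer, that would be no reason to switch.

So yes, she should go ahead. She chooses the layer and ridge penalty within the training sounds, measures accuracy on untouched sounds, and bootstraps for uncertainty. If two layers are practically tied, either will serve. She then reports the layer the software uses and how well it predicts.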